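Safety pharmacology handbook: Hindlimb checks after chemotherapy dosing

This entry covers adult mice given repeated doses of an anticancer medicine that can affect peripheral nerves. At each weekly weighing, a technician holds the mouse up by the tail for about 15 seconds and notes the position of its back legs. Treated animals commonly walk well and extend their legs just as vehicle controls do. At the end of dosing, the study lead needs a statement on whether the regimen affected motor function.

Writing "no motor effect" from the weekly notes could clear a regimen that has caused mild neuropathy. Slightly impaired mice can extend their legs normally for a minute or two before the gap gradually shrinks, whereas most healthy mice maintain it for six minutes. Complete these steps before signing off a negative.

1. Confirm that the animal protocol allows six minutes of suspension and that each mouse is fit for it. The procedure is stressful, and animals that clasp immediately do not need it for detection.
2. Secure the tail to a fixed support and aim a camera at the abdomen, so that both legs can be measured.
3. Record for six minutes without a pause, stopping if the mouse shows distress. This step matters most. Fatigue is a possible, unproven cause of the closure, so several brief lifts cannot be assumed equivalent.
4. Code the files and set the measuring rules before viewing, to keep expectations out of the readings. A workable but unvalidated rule uses the angle from one heel to the tail base to the other heel, read every ten seconds, omitting frames with climbing or twisting.
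5. Average the angle over 1–2 minutes and over 4–5 minutes for each mouse. Degrees capture partial closure that a clasping checkbox loses.
6. Compare treated and vehicle groups in both periods, with the mouse as the unit. The later angle is primary, and later minus earlier describes progression.
7. Chart each minute separately. The periods come from one inherited demyelinating model at one age, and drug effects may follow another course.
8. Verify that vehicle mice mostly remain extended, since they set the normal range. Otherwise, review the apparatus and strain.
9. Corroborate closure with rotarod and nerve conduction, because it is not specific to nerve damage. State the duration with any negative, and note that normal posture does not exclude neuropathy.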